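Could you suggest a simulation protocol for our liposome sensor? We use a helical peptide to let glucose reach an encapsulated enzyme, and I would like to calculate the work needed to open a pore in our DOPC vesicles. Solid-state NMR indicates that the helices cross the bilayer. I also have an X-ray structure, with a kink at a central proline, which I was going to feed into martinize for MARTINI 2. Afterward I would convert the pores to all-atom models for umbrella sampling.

Make one change before building anything: give martinize an explicit secondary structure that is helical at every position, including the proline. Your NMR describes the membrane state, so it should guide this choice.

Automatic assignment may treat the kink as a turn and omit its helical dihedral restraints. Peptides can then slip into the pore with both ends facing the same side. These U shapes are weaker pore stabilizers and can last for microseconds, far beyond your all-atom windows. You could get a steady curve shifted upward by tens of kJ/mol. The proline remains free to kink after conversion.

For your coordinate, ξ, slice a transmembrane cylinder and take the smoothed fraction of slices holding water or phosphates. Use thicknesses of 0.2 nm for beads and 0.1 nm for atoms, adjusting the slice count until flat, peptide-free DOPC gives roughly 0.2.

Let the peptides adsorb to one leaflet. Drive ξ to 0.7 in 50 ns with a 30,000 kJ/mol force constant, then stay there for 5 µs. Should the defect remain unlined, start over with the target raised by 0.025. Continue to 1 through 500 ns holds about 0.1 apart.

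Space your windows by 0.05 up to 0.7 and by 0.025 above it. Relax each for 500 ns, convert it, and sample for about 50 ns, using 5,000 kJ/mol in the lower range and 10,000 in the upper. Apply weighted histogram analysis to everything after the first 10 ns. Do the entire procedure three times, and also for bare DOPC.

Count spanning and U-shaped chains before and after conversion, and look for stable tilts and a flattening curve where lining begins. Experience across labs is mixed, and the support is qualitative, from a single peptide and force-field combination. If you can afford it, check your system with a hinged build and present that result separately.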